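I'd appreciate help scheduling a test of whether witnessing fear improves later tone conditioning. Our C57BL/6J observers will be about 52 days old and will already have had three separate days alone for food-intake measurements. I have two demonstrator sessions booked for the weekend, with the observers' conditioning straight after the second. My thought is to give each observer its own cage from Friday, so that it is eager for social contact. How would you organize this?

Keep them in their home groups on Friday and all weekend. In young C57BL/6J observers with earlier 24-hour isolations like yours, a two-day stretch alone lowers freezing, chiefly during their own tone–shock conditioning. You could end up blaming the strain for a result caused by housing. Take each mouse out for habituation and Saturday's session, returning it to its cagemates each time. On Sunday, a wait of around 15 minutes alone before conditioning is fine. Book group cages, four mice to a cage for example, right through to the test.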